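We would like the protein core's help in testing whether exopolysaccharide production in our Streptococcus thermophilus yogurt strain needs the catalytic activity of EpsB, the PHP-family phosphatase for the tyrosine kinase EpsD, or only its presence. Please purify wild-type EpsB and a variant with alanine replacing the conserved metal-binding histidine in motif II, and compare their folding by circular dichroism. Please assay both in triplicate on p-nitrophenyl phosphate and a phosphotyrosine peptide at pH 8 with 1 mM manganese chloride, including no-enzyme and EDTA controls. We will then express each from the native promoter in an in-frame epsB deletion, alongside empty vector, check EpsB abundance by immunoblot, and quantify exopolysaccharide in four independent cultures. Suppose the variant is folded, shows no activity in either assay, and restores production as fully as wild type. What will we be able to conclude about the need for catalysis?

The conclusion depends on how dead this variant is inside the cell. In a cysteine-based tyrosine phosphatase, one substitution removes the nucleophile itself. EpsB instead attacks the phosphate with water activated by a cluster of metals, held by several side chains. Removing one histidine should cripple that site, but it could leave a slow enzyme, and circular dichroism would not tell the difference.

Several other explanations worry me less. Gross misfolding is excluded by the spectrum and the rescue, while the native promoter and immunoblot guard against compensation by excess protein. Provided the empty-vector strain is clearly deficient, the rescue really does depend on EpsB. I also doubt that the assay buffer is hiding much activity, since pH 8 suits this family and 1 mM manganese should, if anything, help refill a weakened site.

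The substrates concern me more. Both are small molecules that meet the enzyme free in solution, whereas EpsD is a protein partner that may hold its phosphorylated tail beside the active site. That could compensate for poor substrate binding, which the metals also support. The workload differs too. A colour signal generally takes many turnovers per enzyme, but if EpsB and EpsD are similarly abundant, one turnover every several minutes might satisfy the cell. A variant could therefore look blank in both assays and still dephosphorylate enough EpsD. Full rescue does not exclude this, because polysaccharide output may be limited by something else, such as sugar nucleotide supply.

From the result you describe, I would be confident that normal production needs only a small fraction, at most, of the activity we measure. A noncatalytic role would be plausible, but I could not yet say that catalysis is dispensable.

I would go ahead with one addition, which is to measure EpsD tyrosine phosphorylation in the wild-type, variant and empty-vector cultures, normalised to total EpsD. If the variant brings phosphorylation down towards the wild-type level, residual catalysis remains a live explanation. If phosphorylation stays as high as with empty vector, clearly above wild type, while production recovers, you will have good evidence that the presence of EpsB is enough under these conditions.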